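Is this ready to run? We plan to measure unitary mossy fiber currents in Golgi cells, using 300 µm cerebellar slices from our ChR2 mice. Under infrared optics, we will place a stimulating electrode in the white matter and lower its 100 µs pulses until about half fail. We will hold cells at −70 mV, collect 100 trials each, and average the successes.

Your failure criterion deserves a second look, because it assumes that a barely effective stimulus gives a normal response whenever it works. That can break down when the stimulus acts directly on the release site. Brief, weak light on a ChR2 terminal can yield late successes of about 40% of unitary size, probably through reduced calcium entry. Reports are mixed, so optical users should check for a plateau at each terminal and measure there.

You, however, are exciting the axon electrically, and infrared viewing leaves ChR2 closed. Either the fiber stays silent or a full spike travels into a resting terminal. Minimal stimulation was designed for exactly these conditions.

Go ahead as written. Apply your usual single-fiber criteria, collect the 100 trials, and report the mean success as the unitary amplitude.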